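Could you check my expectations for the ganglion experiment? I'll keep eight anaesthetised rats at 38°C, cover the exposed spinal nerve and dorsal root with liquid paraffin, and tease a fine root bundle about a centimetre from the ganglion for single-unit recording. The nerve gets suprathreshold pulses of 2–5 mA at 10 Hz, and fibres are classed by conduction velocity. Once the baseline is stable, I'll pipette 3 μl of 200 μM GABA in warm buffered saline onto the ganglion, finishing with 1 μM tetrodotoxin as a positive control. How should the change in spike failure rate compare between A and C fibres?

The place where a spike is most likely to fail is the T-junction, where the stem from the cell body joins the through-going axon. Sensory neurons keep their internal chloride high, so opening GABA-A channels depolarises them, shunting current and inactivating some sodium channels. C fibres have a low safety margin at that junction, and their short stems let changes at the cell body reach it. Myelinated A fibres have much more current to spare and should follow 10 Hz easily.

Could the pipetting itself cause failures? It would have to cool the ganglion, change its ionic surroundings or move the bundle on the electrode. Three microlitres of warm buffered saline is a tiny drop, delivered about a centimetre from a recording site under paraffin, so none of those is likely. Movement would also tend to alter spike size or lose the unit, whereas conduction failure gives missing spikes among otherwise unchanged ones. I don't see the drop accounting for a selective effect.

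Suprathreshold pulses should keep spike initiation reliable, and the stable baseline gives each fibre its own reference. Tetrodotoxin should then block the A fibres and most or all C fibres, confirming that applied drug reaches the conducting pathway.

I would expect GABA to raise the failure rate clearly more in C fibres, probably as a partial block that varies between units, with little or no change in A fibres.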